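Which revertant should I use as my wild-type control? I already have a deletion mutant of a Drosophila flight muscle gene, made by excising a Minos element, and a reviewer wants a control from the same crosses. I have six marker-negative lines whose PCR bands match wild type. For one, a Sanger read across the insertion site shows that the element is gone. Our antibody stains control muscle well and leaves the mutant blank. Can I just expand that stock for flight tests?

Best answer: Stain it first, along with the other five. Your read covers less than a kilobase or so, and a Minos line with complete excision and intact exons may still lack the protein. Using such a line would compare mutant with mutant and could hide a real flight defect. I know of only one characterized case, so nobody can promise this is common, but checking is cheap.

Process homozygous thoraces together with a known positive strain and your null. For each unsaturated image, let S be mean muscle brightness minus background. Work out (S_revertant − S_null)/(S_positive − S_null). An acceptable control scores near 1, within the scatter of positive flies, and also flies normally. You need both because inactive protein can still stain.

Save any line that repeatedly scores low, since it may be a second allele. Cross it to your mutant and a deficiency, scoring staining and flight against the matching heterozygotes. If it fails to complement, test cDNA rescue, then sequence the whole gene, introns too, against the parental chromosome and your verified revertant.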